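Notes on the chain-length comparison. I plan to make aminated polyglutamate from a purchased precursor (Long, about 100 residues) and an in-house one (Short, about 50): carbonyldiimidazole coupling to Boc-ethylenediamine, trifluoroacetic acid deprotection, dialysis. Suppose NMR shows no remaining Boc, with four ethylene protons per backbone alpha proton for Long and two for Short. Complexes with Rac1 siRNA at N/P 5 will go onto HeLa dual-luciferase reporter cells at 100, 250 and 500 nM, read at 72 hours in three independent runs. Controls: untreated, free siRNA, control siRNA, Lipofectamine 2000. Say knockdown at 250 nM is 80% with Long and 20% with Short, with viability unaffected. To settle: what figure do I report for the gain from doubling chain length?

The luciferase ratio responds to how much siRNA reaches the cytoplasm and silences the reporter. Toxicity or nonspecific suppression could imitate that, but unchanged viability, normalisation to the second luciferase and a flat response to control siRNA on each carrier would leave little room for a 60-point artefact. The delivery difference can reasonably be taken as real.

The harder question is whether it would appear even if length had no effect. Each attached ethylenediamine contributes four ethylene protons, and each residue has one alpha proton. Long is therefore essentially fully aminated, while Short is only about half aminated. The absence of Boc shows that deprotection finished, but says nothing about coupling. Short's unreacted side chains should remain carboxylates, which are negative at culture pH. Long thus carries roughly 100 amines, whereas Short carries about 25 amines and 25 carboxylates, leaving its net charge near zero.

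Matching N/P at 5 does not repair this. If N counts the amines actually present, Short brings about five carboxylates along with the five amines supplied per phosphate. If full substitution was assumed, it also supplies too few amines. A nearly neutral polyampholyte should bind siRNA and cell membranes poorly at either length, which could easily account for the whole gap.

No figure for the gain from doubling chain length can be reported from these materials. The supportable statement is that fully aminated Long gave 80% knockdown and half-aminated Short gave 20% at 250 nM, with length and substitution confounded. To isolate length, Short should be recoupled or remade until it also shows four ethylene protons per alpha proton, with N/P recalculated from measured amine content and complex formation checked by gel retardation and zeta potential. Repeating the dose series will then probably show a smaller gap, and possibly none.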